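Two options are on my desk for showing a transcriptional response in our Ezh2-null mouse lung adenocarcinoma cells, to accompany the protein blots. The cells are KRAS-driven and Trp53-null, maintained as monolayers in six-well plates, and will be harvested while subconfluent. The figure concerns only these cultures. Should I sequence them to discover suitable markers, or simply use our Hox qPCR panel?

Reaching for classic targets makes me pause, since the genes freed by losing a repressor can vary with growth conditions. In tumoroids of this model, Hox genes stay silent after deletion, probably through retained H3K27me3, and lineage genes like Foxp2 rise instead. A Hox panel there would make a true knockout look inert.

For that to mislead me, though, I'd have to be sampling tumoroids or tumors, or making claims about them. My samples and my claim are both confined to monolayers, exactly where this model does derepress Hox genes.

Sequencing is unnecessary for this figure. I'll run the Hox panel on null and control wells, normalise as usual, and expect an increase.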